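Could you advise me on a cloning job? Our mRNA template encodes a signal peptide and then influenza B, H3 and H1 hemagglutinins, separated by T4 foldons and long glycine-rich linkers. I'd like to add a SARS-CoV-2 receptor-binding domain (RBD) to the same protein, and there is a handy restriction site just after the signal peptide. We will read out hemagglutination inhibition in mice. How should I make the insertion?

Attach the RBD at the C-terminus, keeping B directly after the signal peptide. Use the same foldon and linker joints to make B–H3–H1–RBD.

Your handy site would put the RBD in front, which can reduce mouse titers against both B and H3 even with generous spacers. Adding it last avoids both losses, although that is established for only one Victoria strain and one RBD.

Skip that site, then check all three inhibition titers against your original vaccine and measure RBD-binding IgG before adopting the new template.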